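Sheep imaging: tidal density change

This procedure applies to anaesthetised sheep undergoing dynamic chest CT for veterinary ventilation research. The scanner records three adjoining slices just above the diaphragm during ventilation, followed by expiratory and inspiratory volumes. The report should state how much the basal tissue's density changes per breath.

1. Fit inspiratory density against cranial position, omitting large vessels and bronchi, to get g. Pigs gain roughly 3 HU/mm towards the hila, but laboratories disagree and sheep need their own measurement.
2. Register the volumes deformably to find caudal travel d, because inspiration replaces the tissue in view.
3. Subtract g × d from the inspiration-minus-expiration change. Positive g means denser lung has arrived, making the raw fall too small.
4. Compare tracked and stationary regions in the volumes, because this correction remains unvalidated.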